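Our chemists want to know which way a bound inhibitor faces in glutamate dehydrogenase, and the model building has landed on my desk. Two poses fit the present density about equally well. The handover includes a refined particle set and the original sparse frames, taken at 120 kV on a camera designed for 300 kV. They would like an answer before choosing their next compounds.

The pose depends on fine detail, so I should start with how the electrons were counted. If every event became a centroid, the broad ones are adding noise just where I need clarity. Their faint outskirts, likely caused by backscatter, draw the centroid off the landing site. Choosing their brightest pixel would help, and keeping their shapes should help more.

I will extract connected events from thresholded, gain-corrected frames. Whenever an event covers N pixels and N is at least five, each pixel gets 1/N. Anything smaller keeps its sub-pixel centroid. Because the rule has support from only one type of sensor, I will first compare half-map correlations for the three treatments of broad events under our existing alignments.

Next I will redo motion correction, classification and refinement, since reusing old alignments could hide most of the improvement. Only then will I fit both poses and inspect each half-map. I can hope for a few tenths of an ångström. If both still fit, I will report the orientation as unresolved.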